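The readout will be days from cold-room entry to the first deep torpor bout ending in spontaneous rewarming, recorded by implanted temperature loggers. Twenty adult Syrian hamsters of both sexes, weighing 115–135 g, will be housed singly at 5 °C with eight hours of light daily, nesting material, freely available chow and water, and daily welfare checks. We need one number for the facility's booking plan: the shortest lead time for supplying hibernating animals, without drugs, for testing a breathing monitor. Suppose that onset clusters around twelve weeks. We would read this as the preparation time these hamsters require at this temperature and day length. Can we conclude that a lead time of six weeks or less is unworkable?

If these hamsters really need twelve weeks to prepare, the loggers will show a long stretch of normal temperatures and then a cluster of first bouts. That's plausible, since short days and cold drive slow changes such as gonadal regression. But could we get the same record from animals that were capable of torpor much earlier?

Missed bouts seem unlikely, because implanted loggers should easily catch deep torpor. Sex or starting weight could spread the dates, but a tight cluster would argue against either mattering much. Daily checks might disturb the animals, though any supply colony would need those too.

The chow is harder to dismiss. Syrian hamsters are facultative hibernators, and with unlimited food and a nest they can pay for staying warm at 5 °C for a long time. Torpor saves energy, so its onset can depend on the food budget as well as on seasonal readiness. An animal that cannot hibernate until week twelve and one that could at week five, but can afford not to, would give you the same trace. All twenty are fed freely, so even perfect agreement wouldn't separate them.

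That matters because you want the shortest drug-free lead time, and feeding can be changed at the same temperature and day length. I wouldn't promise that rationing brings onset inside six weeks. These animals rely on stored food between bouts, and too little could cause dangerous hypothermia instead of hibernation. Still, nothing in this design excludes it, and your requirement for spontaneous rewarming would help distinguish those outcomes.

So no, twelve weeks would be the lead time for freely fed hamsters, and wouldn't show that six is unworkable. I'd randomise the twenty, balanced by sex and weight, to free feeding or a moderate measured ration, counting hoarded chow as available food. Agree weight-loss and failure-to-rewarm limits with your vet beforehand, then base the booking number on when enough animals in the faster group are safely hibernating.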